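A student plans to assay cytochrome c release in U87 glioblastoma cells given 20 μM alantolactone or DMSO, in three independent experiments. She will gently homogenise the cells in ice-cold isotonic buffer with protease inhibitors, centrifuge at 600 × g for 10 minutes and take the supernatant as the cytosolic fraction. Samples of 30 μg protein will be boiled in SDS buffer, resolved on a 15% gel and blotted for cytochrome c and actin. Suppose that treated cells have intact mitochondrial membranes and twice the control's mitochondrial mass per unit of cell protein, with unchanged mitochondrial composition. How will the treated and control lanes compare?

The treated lanes will show roughly twice as much cytochrome c as the controls, with similar actin bands, even though no cytochrome c has been released.

The reason is the centrifugation step. A spin at 600 × g for 10 minutes pellets nuclei, unbroken cells and large debris, but leaves most mitochondria in suspension. Her supposed cytosolic fraction is therefore a post-nuclear supernatant containing both cytosol and mitochondria. Gentle homogenisation in isotonic buffer keeps these mitochondria intact, but boiling in SDS dissolves them and puts their cytochrome c on the gel.

Would a difference in mitochondrial content be large enough to matter? Here it would, because mitochondria supply essentially all of the signal. With twice the mitochondrial mass per unit of protein and unchanged composition, 30 μg of treated sample contains about twice the cytochrome c. Actin normalisation will not correct for this, and three experiments will simply reproduce it. She could easily mistake the result for apoptotic release, while real release would be largely invisible because both pools end up in the same tube.

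She should spin the supernatant again at about 10,000–15,000 × g for 15–20 minutes at 4 °C, then blot the new supernatant and pellet separately, including a mitochondrial marker such as COX IV. For these cells, both cytosolic fractions should then contain little cytochrome c, and the extra signal will be in the treated mitochondrial pellet when equal cell-protein equivalents are loaded.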